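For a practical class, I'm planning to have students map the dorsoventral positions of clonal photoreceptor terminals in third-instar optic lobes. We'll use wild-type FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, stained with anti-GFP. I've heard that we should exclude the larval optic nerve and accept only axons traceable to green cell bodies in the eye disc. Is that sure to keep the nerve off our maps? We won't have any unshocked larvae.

Yes. The larval optic nerve, or Bolwig's nerve, has no cell bodies in the eye disc, so an axon traced to a labeled cell there cannot belong to it. You can apply the rule without unshocked animals.

You do need it with this stock. The nerve stains for GFP despite Tub-Gal80, and students who map every green ending would add a nonclonal projection to each lobe.

Give them stacks containing the disc, stalk and lobe together. Have them begin by drawing the nerve in a separate color, following it from the mouth hook side, across the eye-antennal disc, through the stalk and past the lamina. Tell them that a preparation with a green nerve is worth keeping, since that signal is no evidence of Gal80 failing throughout the tissue.

Next, have them pick a GFP-positive cell body in the disc and follow its axon section by section. If they lose it, they should leave it off the map. Have them plot only the terminals that they reach without a break.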